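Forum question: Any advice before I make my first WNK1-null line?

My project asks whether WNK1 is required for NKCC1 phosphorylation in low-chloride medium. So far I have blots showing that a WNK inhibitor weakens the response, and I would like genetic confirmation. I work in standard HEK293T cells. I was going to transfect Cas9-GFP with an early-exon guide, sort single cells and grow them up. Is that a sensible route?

Best answer: Yes, direct editing and cloning is the right choice here.

The cells that call for a detour are immortalized macrophages with an intact NLRP3 pathway. In them, losing WNK1 worsens chloride and potassium loss, and the resulting inflammasome activation is thought to kill the nulls during expansion. One then starts with a parent lacking NLRP3, ASC or caspase-1. Standard HEK293T cells have no functional NLRP3 inflammasome to begin with, so there is nothing to disable.

Transfect as planned, with a non-targeting guide in parallel, and deposit single GFP-positive cells two or three days later. Save some of the sorted pool to check cutting. Expand a few dozen clones and sequence the target, remembering that this aneuploid line may carry more than two copies. Confirm that the protein is gone using a gradient gel and an overnight transfer in the cold, as WNK1 is very large.

Finally, compare phosphorylated and total NKCC1 in several independent nulls and control clones, in both normal and low-chloride medium.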